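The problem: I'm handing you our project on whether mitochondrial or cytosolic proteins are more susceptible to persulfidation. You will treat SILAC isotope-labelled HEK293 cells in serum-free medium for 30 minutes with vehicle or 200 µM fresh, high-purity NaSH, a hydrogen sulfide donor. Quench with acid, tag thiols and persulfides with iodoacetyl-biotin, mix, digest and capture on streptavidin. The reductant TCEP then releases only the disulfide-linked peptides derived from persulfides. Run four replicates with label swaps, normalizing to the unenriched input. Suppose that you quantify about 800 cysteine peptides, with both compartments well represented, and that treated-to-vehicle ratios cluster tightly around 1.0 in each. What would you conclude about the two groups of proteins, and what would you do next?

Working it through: Ratios of 1.0 in both compartments might suggest equal susceptibility, but they mean that neither group measurably responded. Before comparing them, I would need to understand why nothing moved.

Poor coverage is unlikely with 800 peptides spread across both compartments, and tight ratios with label swaps argue against noise or a labelling artefact. Normalization could erase a uniform increase if we centred the enriched ratios, but using the unenriched input preserves it. Persulfides could have decayed during handling, leaving mostly background peptides. The acid quench makes that less likely, although recovering peptides does not prove they came from persulfides.

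What about the treatment itself? The sulfur in hydrogen sulfide and that in a cysteine thiol are both fully reduced, so they cannot form a persulfide without an oxidation step. Sulfide must meet an oxidized cysteine, such as a sulfenic acid or disulfide, or first be oxidized itself. Both the cytosol and mitochondrial matrix keep their cysteines largely reduced. Aged or impure NaSH often works because it contains polysulfides, which fresh, high-purity material minimizes. I know that cells can oxidize sulfide through sulfide quinone oxidoreductase, but these ratios give no sign that this added much protein persulfide. Since that enzyme is mitochondrial, even a positive result could have reflected where sulfide was activated. More NaSH would retain that ambiguity and risk inhibiting respiration.

I would therefore conclude nothing yet about relative susceptibility. My leading explanation, likely but unproven, is that we supplied sulfur in a form most cysteines could not accept. Results with sulfide salts are mixed, however, and some labs see clear increases in other cells with longer treatments.

Next I would repeat the comparison with a short dose series of sodium tetrasulfide, which transfers sulfur directly to thiols, keeping the existing vehicle and NaSH arms. I would include lysate treated with tetrasulfide as a positive control, because flat ratios there would point to the capture workflow. Once cells show a clear increase, I would compare the compartments at doses below saturation.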